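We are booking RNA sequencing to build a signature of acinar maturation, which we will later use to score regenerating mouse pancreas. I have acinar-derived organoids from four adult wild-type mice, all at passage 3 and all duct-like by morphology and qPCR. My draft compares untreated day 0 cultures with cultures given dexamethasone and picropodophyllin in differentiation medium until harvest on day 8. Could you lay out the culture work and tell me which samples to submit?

The most important change is to remove both drugs on day 4. They launch acinar redifferentiation but then restrain the late rise in digestive enzyme expression. Your draft would yield a signature weighted toward steroid response, slower growth and loss of ductal genes, with maturation underrepresented.

1. Start now, since recovery declines with passage. For new lines, expand acinar clusters with EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01 instead of serum.
2. Make EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Take particular care to include the nicotinamide. Add 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
3. Feed this base plus 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2.
4. Make complete changes into base without either drug on days 4 and 6. Harvest on day 8.
5. For every mouse, also keep base-only and continuously treated wells. Collect RNA on days 0, 4 and 8.
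6. Run qPCR before making libraries. Fkbp5, Tsc22d3 and Sgk1 on day 4 confirm glucocorticoid activity. Amylase and Cpa1 show which schedule matured the cells. Krt19 and Mki67 cannot settle that, because they decline under either drug schedule.
7. In spare wells, look for compact, grape-like clusters and amylase release in response to ceruletide.
8. If those checks pass, submit day 0, treated day 4 and all three day 8 conditions, and include mouse in the statistical model. Draw candidates from genes that rise after withdrawal, then check them against fresh acini, since some will merely reflect drug removal.

The evidence for this timing is narrow, and four days may not be the best duration, so see whether the advantage holds in each animal. Describe the final signature as one of partial acinar recovery.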